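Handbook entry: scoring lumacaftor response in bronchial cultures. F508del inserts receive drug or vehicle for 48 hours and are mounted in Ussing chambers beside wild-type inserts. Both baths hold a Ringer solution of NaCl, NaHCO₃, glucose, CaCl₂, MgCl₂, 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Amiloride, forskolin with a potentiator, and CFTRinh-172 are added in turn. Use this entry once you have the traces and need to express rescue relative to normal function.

1. Read the bath recipe. Phosphate-free solutions lower corrector-rescued F508del current while sparing wild-type, so they understate rescue. This Ringer supplies millimolar phosphate and the apical sodium its effect requires, so score the traces as usual.
2. Take the drop after CFTRinh-172 as each insert's current, I, because this includes CFTR activity present before forskolin.
3. Calculate 100 × I(corrected)/I(wild-type), which puts rescue on the scale of normal function. No adjustment is needed.
4. List the vehicle percentage beside it, so readers can separate drug response from residual activity.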